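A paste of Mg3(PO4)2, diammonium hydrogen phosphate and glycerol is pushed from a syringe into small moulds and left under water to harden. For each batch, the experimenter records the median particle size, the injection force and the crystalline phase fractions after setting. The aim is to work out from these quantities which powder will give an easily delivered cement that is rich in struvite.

The paste starts without water, so hydration depends on inward transport. Each magnesium atom requires six crystal waters as struvite, but only one as dittmarite. Restricted entry should therefore favour dittmarite.

Finer grains add surface, but probably also narrow the pores and seal the exterior early, even on small samples. Struvite can then almost vanish while conversion gains nothing.

Hence, choose powder near 13 µm. For easier injection, substitute roughly 25% with 3–4 µm grains, which should fill voids and release glycerol. These mechanisms are inferred, so confirm phases and force for your recipe.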